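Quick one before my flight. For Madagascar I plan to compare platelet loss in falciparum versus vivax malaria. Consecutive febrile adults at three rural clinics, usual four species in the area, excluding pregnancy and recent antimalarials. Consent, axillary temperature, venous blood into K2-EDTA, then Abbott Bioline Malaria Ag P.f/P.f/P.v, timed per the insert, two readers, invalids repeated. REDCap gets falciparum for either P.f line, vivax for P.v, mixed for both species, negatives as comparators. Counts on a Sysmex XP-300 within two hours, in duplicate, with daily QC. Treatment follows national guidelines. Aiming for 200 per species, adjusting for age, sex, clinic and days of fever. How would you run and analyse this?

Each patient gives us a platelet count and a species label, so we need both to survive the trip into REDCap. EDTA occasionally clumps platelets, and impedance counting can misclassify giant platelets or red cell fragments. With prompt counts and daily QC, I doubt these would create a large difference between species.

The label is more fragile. Four species circulate and the strip names two, so where do the others land? We might expect negatives, but all four make related LDH enzymes, and reasoning cannot tell us how selective these antibodies are. In testing of this kit, malariae and ovale have been found often to light the falciparum LDH line alone. Reports vary, and the ovale evidence is thin. Accepting either P.f line therefore risks attributing other species' platelet counts to falciparum, in a pattern easily mistaken for HRP2 deletion.

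I would go ahead with two changes. We record individual lines, calling that lone band "species unresolved" while treating promptly to cover falciparum. We also save pretreatment blood spots for four-species PCR, which assigns those patients and shows whether the cross-reaction occurs at our clinics. We then regress log platelet count on species and your covariates, leaving unresolved and mixed cases out of the main contrast.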